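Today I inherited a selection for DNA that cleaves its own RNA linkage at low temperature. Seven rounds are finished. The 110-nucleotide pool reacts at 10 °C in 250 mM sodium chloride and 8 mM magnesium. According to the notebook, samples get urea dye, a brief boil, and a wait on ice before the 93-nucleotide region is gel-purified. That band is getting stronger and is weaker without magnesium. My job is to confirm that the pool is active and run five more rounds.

I should prove that the band is cut DNA before continuing, and from now on load only desalted, freshly heated samples. The wait on ice worries me most. With that much sodium present, guanine-rich strands can refold in urea within minutes and pass for something shorter. Magnesium can help them fold, so its effect settles nothing.

Tomorrow I'll elute the band, heat it free of salt, and run it straight away next to markers. Anything back at 110 was whole all along. I'll also end-label the short side and look for the 17-nucleotide piece, which folding cannot release. There is too little evidence to guess the odds, so these checks will decide.

For future rounds, I'll stop each reaction with two equivalents of EDTA per magnesium, ethanol-precipitate, and wash with 70% ethanol. The pellet goes into 7 M urea plus EDTA, with no salt added. With the wells already rinsed, I'll heat for five minutes at 90 °C and load directly. If round seven proves mostly folded, I'll thaw an early pool and start there.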